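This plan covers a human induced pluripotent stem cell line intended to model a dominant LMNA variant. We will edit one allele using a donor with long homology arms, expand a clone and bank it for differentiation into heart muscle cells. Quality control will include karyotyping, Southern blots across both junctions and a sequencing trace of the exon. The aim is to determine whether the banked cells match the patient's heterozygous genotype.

A quick sign-off on correct fragments and a double peak could label cells with two normal copies and one mutant copy as ordinary heterozygotes. Mouse ES-cell targeting can produce this arrangement through a tandem duplication much longer than the Southern fragments, yet too small for a karyotype. Its frequency in edited human cells is not established, but the test is inexpensive and we will include it.

Because the unedited chromosome will always contribute normal sequence, the deciding measurement will be dosage. We will extract DNA from the final bank and from the unedited parental line. Digital PCR will measure the edited exon, detecting both versions, alongside a reference on a different autosome that is diploid in both lines. Copy number will equal 2 × (edited target/reference) ÷ (parental target/reference).

A bank with two copies and a 1:1 normal-to-mutant ratio will proceed to differentiation. A result of three copies and 2:1 will be repeated on a fresh extraction, and if it stands, we will replace that bank with another clone.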